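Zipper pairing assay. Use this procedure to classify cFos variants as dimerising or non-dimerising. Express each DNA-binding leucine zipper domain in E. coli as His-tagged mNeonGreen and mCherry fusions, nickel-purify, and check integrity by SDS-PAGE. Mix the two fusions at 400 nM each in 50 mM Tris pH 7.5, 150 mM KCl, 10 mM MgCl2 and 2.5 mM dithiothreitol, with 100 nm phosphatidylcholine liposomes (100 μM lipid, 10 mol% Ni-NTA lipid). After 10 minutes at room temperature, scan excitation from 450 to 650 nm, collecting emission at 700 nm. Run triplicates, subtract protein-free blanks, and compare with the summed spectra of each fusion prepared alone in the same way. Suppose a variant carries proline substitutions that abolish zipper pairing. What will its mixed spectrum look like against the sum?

The summed spectra account for direct excitation and bleed-through, but neither single-protein sample contains donors next to acceptors. They therefore can't reveal energy transfer that arises without zipper pairing, and neither can the gel or blanks. In free solution, that would hardly matter. At 800 nM total protein, molecules are roughly 100 nm apart, and these monomeric fluorescent proteins have little tendency to stick together.

The liposomes change this, because both His-tagged fusions bind to the same surface. About half the lipid faces outward, giving roughly 5 μM accessible Ni-NTA, enough to capture most of the protein. At about 0.7 nm² per lipid, full binding gives roughly one protein per 45 nm² and one mCherry per 90 nm². The nearest acceptor is then typically about 5 nm from a donor, comparable to this pair's Förster radius of roughly 5.5 to 6 nm. That implies transfer efficiencies of tens of percent from crowding alone. Dithiothreitol could compromise some nickel sites, but binding would have to fall by well over tenfold to make the effect negligible, which is unlikely at 2.5 mM over ten minutes.

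Your proline variant's mixed spectrum should therefore exceed the sum, with a clear extra excitation peak near 505 nm from mNeonGreen transferring energy to mCherry, while the direct mCherry peak near 587 nm stays about the same. You would wrongly classify it as dimerising. To test pairing, omit the liposomes or release the proteins with imidazole, and include a known Fos–Jun pair as a positive control, since cFos homodimers are weak. If you need the membrane, lower the protein-to-lipid ratio substantially and compare against His-tagged fluorescent proteins without zippers at the same surface density. Only transfer above that baseline, ideally competed away by an unlabelled partner zipper lacking a His tag, should count as dimerisation.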